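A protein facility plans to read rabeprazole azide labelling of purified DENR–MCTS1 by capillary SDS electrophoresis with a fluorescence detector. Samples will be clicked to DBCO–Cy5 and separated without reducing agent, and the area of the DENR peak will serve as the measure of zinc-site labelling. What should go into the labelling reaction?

Peak area counts the dye still on DENR at separation, so it depends on the same chemistry as a gel band. With thiols uncapped, DENR labels weakly and MCTS1 gains signal. N-ethylmaleimide (NEM) caps thiols and looks like a competitor, but largely spares zinc-bound cysteines, which still accept the probe. On gels the result is stronger and cleaner, by an unmeasured margin.

Therefore, combine 2 µM probe with at least 1 mM NEM for 10 minutes before clicking. Live cells should still be blocked after labelling, and an immediate quench might serve equally well here. Inject both preparations with dye-only blanks, and choose early NEM only if its DENR peak is larger and cleaner.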